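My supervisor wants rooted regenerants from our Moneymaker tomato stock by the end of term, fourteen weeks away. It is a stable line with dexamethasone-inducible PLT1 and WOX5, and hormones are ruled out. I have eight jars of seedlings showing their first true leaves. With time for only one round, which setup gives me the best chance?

A few embryos that mature are worth more to me than a leaf full of arrested globules, which is what 10 µM dexamethasone plates would produce. So most leaves will go on plain medium, each with an alginate bead on its adaxial face, preloaded in liquid medium containing 10 µM dexamethasone. I will detach embryos when they have cotyledons and continue without inducer. Shoots should take about eleven weeks, leaving little slack. Bead yields have not been measured, so I will cut extra leaves and track how many plants actually root.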